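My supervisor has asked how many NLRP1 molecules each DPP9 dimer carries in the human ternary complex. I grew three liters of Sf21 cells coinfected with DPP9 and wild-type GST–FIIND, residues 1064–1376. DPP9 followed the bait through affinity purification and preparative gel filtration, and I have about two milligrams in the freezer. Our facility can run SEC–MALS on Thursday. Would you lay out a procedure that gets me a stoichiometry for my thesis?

A quick run would probably give about 200 kDa and suggest that DPP9 carries no NLRP1, when the ternary complex was never assembled. It requires a free UPA in addition to a complete FIIND, and autocleaved FIIND is too stable to give up much of its own.

What you purified is probably the binary complex. Its occupancy is F/(Kd + F), where F is free FIIND and Kd is roughly 2–4 µM. Once the column dilutes F to 0.5 µM, only about one site in seven is filled. Proceed as follows.

1. Make a virus encoding SUMO fused directly to UPA at residue 1213. Endogenous proteases will generate the native N-terminus needed for the DPP9 active site. This step matters most.
2. Coinfect it with DPP9 and protease-cleavable GST–FIIND. Choose M1184V if possible, because wild type works but produces largely uncleaved oligomers.
3. Prepare a matched culture lacking SUMO–UPA. Outcomes have varied from lab to lab, and this control tests the requirement in your hands.
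4. Capture each preparation on glutathione resin, remove GST, and run gel filtration. Leave out the void and oligomer fractions, even if they contain DPP9.
5. Inject the complex fractions for SEC–MALS at 0.5–1 mg/ml. Expect a double peak from the triple infection, and fit its two parts independently.
6. Calculate candidate masses using 200 kDa for DPP9 dimer, 35 for FIIND, and 18 for UPA. A reading of 190–200 kDa means DPP9 alone. A leading peak of 250–265 kDa, absent from the control, supports one FIIND and one UPA per dimer. Loading both protomers would give about 306 kDa.

In your thesis, describe the ratio as inferred from partly resolved peaks at the concentration tested. It may differ at other concentrations, on cryo-EM grids, or with rodent or full-length NLRP1.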